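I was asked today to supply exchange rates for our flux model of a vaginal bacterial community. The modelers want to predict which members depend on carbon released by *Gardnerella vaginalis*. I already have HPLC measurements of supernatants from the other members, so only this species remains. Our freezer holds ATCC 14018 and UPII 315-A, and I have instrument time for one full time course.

Whatever I measure will become the whole species in that model. My reflex is to thaw the type strain, ATCC 14018, but its pyruvate formate-lyase gene contains a premature stop, and it releases no detectable formate. Entering that zero would erase a route to formate consumers such as the *Eggerthella*-like vaginal bacterium. UPII 315-A releases formate like other *Gardnerella*, so it is my candidate.

I still need to verify our stock. I will confirm its identity, list the enzymes behind every modeled acid, including the lyase's activating enzyme, and align its genes against other genomes of the species. I am looking for stops, frameshifts and truncations, which a presence table can hide.

Before the time course, I will assay three 48-hour anaerobic cultures and subtract uninoculated medium. Parallel tubes with 1 mM sodium hypophosphite should lose most of their formate if the lyase is responsible.

I will mark the rates as belonging to one strain in rich broth. Generalizing them needs more isolates, and they cannot stand for rates in the host.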